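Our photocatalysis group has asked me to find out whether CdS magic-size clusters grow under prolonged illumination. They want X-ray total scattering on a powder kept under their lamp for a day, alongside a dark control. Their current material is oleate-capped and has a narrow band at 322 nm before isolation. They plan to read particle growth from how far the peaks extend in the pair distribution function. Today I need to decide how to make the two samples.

My control has to be free of larger particles before the lamp goes on. With oleate, purification alone can generate quantum dots, producing the very long-range correlations we would call growth. That could mask a light effect or be blamed on one.

I will therefore build the batch from cadmium phenylacetate, stop heating short of dot nucleation and incubate warm until the 322 nm band plateaus. Experience with this ligand is inconsistent across groups, so an aliquot goes first. Its band must stay put, roughly 10 nm wide, without extra long-wavelength absorption after any wash or after quick vacuum drying. My conclusion will apply to phenylacetate clusters. If the group needs oleate specifically, a concentrated synthesis with aprotic washing might pass those same tests.

I also need matched temperatures from drying through scattering. Solid clusters can move to the 311 nm isomer at 15 °C and back at 50 °C, so a chilled control and a lamp-warmed sample could differ without any photochemistry. I will find a temperature at which the dark powder holds for a day, keep both there, and read their absorption again once the scans finish.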